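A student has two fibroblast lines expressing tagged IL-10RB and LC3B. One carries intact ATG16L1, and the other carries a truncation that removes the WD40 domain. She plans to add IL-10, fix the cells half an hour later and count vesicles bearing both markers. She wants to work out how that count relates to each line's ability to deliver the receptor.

Let receptor vesicles reach LC3 compartments at rate k and remain for time τ. A snapshot catches about kτ, so two genotypes with similar τ differ by (k₁ − k₂)τ. For IL-10RB, τ is probably tiny, and IL-10 alone hides the difference. Therefore lengthen τ by pretreating both lines with bafilomycin A1, initially 75–100 nM for one to two hours, and keep it present during stimulation. Although bafilomycin blocks some WD40-dependent processes, it reveals this one. Optimal timing is unsettled, so use the shortest exposure that separates these lines.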